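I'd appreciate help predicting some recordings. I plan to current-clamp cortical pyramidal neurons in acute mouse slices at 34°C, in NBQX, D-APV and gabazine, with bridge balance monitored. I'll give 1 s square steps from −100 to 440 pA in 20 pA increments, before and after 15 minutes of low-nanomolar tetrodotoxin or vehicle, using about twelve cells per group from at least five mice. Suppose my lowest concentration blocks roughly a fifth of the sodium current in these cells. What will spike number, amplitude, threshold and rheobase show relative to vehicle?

The square steps matter here. They reach threshold quickly, allowing little sodium channel inactivation before the first spike, and pyramidal neurons have considerable sodium current in reserve. Subsequent firing rate depends largely on injected current and potassium conductances.

Losing a fifth will therefore probably leave spike number close to vehicle, perhaps falling slightly at the strongest steps. As rough estimates, amplitude should drop a few millivolts, threshold should depolarise 1–2 mV, and rheobase should rise by one 20 pA increment or less. Twelve cells per group may not resolve those shifts.

Unchanged counts wouldn't mean the drug was inactive. Measure maximum upstroke velocity, and add slow ramps, which depend more on near-threshold sodium current.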